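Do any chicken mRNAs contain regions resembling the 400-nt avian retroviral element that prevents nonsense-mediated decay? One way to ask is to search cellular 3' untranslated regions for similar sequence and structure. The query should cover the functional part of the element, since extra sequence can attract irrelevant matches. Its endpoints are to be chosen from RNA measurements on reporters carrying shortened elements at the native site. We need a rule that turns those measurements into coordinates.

Let L be the element's length, and let A(d) be the RNA level after removing d nucleotides from its 3' end, relative to the intact element.

If A(d) is near 1, those nucleotides are dispensable at this site. A low A(d) does not prove the converse, because cutting also changes the junction and spacing.

Stopping at the first run of low values assumes that A never rises again. For this element it does: A is reduced at about 40, 80 and 120, yet near 1 from 133 to 153, where the flanking hairpin is wholly absent.

It follows that we must sample two or three cuts beyond a failure, including one past the entire neighbouring structure, with replicates and intact and no-element controls. Then:

3' endpoint = L − (largest d that retains activity).

This gives about 400 − 153, or roughly position 250. Early stopping would leave some 150 unnecessary nucleotides in the query.

Find the 5' endpoint likewise and confirm the doubly trimmed core. Because that core can fail elsewhere in a transcript, search with the core, but clone each cellular match with its flanks for testing.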